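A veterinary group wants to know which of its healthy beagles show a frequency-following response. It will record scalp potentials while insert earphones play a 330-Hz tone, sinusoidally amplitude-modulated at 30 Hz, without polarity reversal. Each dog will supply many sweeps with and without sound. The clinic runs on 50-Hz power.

Most people would first look for a peak at 330 Hz, but that covers only part of the sound. For modulation depth m, the waveform is

[1 + m cos(2π·30t)] cos(2π·330t) = cos(2π·330t) + (m/2)cos(2π·300t) + (m/2)cos(2π·360t).

Neurons locking to any term produce a frequency-following response. Healthy adult humans occasionally pass at the upper sideband and fail at the carrier. That rests on slim evidence with a 220-Hz tone, so the group must check whether its dogs do likewise by logging each frequency separately.

Since 300 Hz is a mains harmonic, the preset targets are 330 and 360 Hz. Average sweeps in time, take the spectrum and test both against noise with one rule for all dogs.

A second target adds chance passes, so run the combined rule on separate, matched silent sweeps, tightening it if it exceeds the intended false-positive rate. Electrical leakage contains the same terms, so discount peaks that persist with the tube clamped.

Count a dog as responding if either target clears these checks. Otherwise, review noise and sweep count and report "not detected," without diagnosing hearing loss.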